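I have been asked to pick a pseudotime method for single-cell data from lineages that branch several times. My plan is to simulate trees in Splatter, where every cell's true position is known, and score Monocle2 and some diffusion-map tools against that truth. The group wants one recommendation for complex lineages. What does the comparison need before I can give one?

I should benchmark on two simulators, adding PROSSTT with matching bifurcations and cells per branch, and report accuracy at each bifurcation count. With largely default counts, embedded Splatter branches often lie near earlier segments. Monocle2's pseudotime accuracy falls as these short-circuits multiply, while diffusion maps hold up, yet the ranking can reverse on sparsely sampled PROSSTT trees. Whether Splatter's branches diverge too little or get merged by noise or embedding is unsettled. Either way, I will recommend a method for complex lineages when its advantage holds on both.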